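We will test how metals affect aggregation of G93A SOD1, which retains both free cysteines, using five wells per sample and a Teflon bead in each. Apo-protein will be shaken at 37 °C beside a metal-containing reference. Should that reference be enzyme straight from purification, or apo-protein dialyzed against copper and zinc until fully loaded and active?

Comments: The second route adds a reagent capable of more than its assigned task. Side reactions during preparation leave altered molecules under the original label. Triethylamine, used just to set pH, can similarly modify peptides through the trace aldehyde it carries.

Here copper can irreversibly oxidize cysteine, unseen by metal or activity assays. Probably for that reason, reloaded SOD1 can resist aggregation where cell-metalated protein does not, and you would overrate the metals.

1. Use enzyme straight from purification, and state its measured copper and zinc content.
2. If you include reloaded protein, compare its thiols with those of the other preparations by gel shift, using 3 mM maleimide-PEG in 1% SDS for three hours at 37 °C and pH 7.
3. Ascribe its resistance to binding only if thiols remain and renewed stripping brings aggregation back.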